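A rat with a spinal injury is placed on a turning rod and simply lets go. Its score is zero seconds, although it may be quite capable of stepping. Staying on takes willingness as well as ability, so counting refusals as failures understates recovery. Any score that needs two things will miss individuals who have only the one you care about. Keep that rat in mind as we turn to bacteria.

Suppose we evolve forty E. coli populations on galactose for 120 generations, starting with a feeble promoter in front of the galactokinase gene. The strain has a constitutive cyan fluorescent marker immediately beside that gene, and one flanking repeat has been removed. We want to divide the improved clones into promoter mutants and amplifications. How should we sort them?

You may want to sort by colour. But extra cyan needs two things: the gene must be copied, and the copy must extend through the marker. The first is our rat's ability, and the second is its willingness. Cyan does nothing for growth, so a duplication that stops short is selected anyway, and we would credit its success to the promoter.

Didn't removing the repeat prevent duplications? It closed only the busiest route. Others need no repeat, and they can beat a particular substitution, which arises only about once in ten billion cell divisions. A brighter marker therefore supports amplification, while an unchanged one cannot establish single copy.

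You can give a rat another try, but rereading the fluorescence will never reveal these copies. Pick bright and ordinary colonies, keep unselected growth brief, and run qPCR on galactokinase itself against a distant single-copy locus. Normalize to the ancestor, sequence each clone's promoter, and sort on those two results.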